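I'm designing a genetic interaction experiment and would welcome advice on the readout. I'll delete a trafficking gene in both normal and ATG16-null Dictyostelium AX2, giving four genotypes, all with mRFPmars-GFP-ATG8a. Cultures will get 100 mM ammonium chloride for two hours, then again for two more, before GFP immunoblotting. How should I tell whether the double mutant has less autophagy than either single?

Your comparison should rest on the unsplit RFP-GFP fragment, around 54 kDa. In AX2 treated this way, free GFP is undetectable and offers nothing to compare, whereas the unsplit fragment is present and declines without ATG16 or ATG12. Expect the same product in your new strains, and confirm it with anti-RFP. It probably reflects autolysosomal digestion, but proteases elsewhere or in the lysate might also generate it. Match reporter expression, process all four genotypes together, and measure the double mutant's band against wild type, the ATG16-null control and the other single.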